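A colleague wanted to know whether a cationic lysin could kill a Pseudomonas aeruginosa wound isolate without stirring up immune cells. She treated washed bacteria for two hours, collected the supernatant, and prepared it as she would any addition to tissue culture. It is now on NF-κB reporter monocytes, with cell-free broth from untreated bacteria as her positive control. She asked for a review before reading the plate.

A low reading could wrongly label this killing noninflammatory, because her routine preparation includes 0.22 µm filtration. That step can strip out all detectable activity, perhaps as lysin-bound clumps. Her broth control offers no reassurance, as it can stay strongly active after filtering. She should repeat with unfiltered supernatant, first confirming that 100 µL, with the lysin neutralized, grows nothing on agar overnight or longer at 37°C. Support for this effect is still thin, so matched filtrate belongs alongside as a check. Where filtering lowers activation, her conclusion must follow the unfiltered wells.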